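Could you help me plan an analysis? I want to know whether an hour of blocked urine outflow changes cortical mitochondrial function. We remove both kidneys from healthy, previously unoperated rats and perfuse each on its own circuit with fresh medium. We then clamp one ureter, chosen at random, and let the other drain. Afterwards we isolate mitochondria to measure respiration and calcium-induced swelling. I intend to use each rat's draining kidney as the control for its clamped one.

Your paired design is appropriate. The opposite kidney becomes a doubtful control when an animal lives with one ureter blocked. It then takes on extra filtration and receives the same circulating signals, and after two weeks its mitochondria can be impaired too. Such experiments need sham-operated animals. Your kidneys are on separate circuits before the clamp goes on, so the draining kidney can neither inherit its partner's workload nor receive signals from it. You need no additional group of rats.

1. Keep randomizing the clamped side. Match cannulation, time without flow, temperature, oxygenation and perfusion pressure, and alternate which rig receives the clamped kidney.
2. Isolate mitochondria from both members of a pair in the same session. Assay them at the same protein concentration and vary the running order, because preparations deteriorate while they wait.
3. Record respiration with pyruvate plus malate and, separately, succinate plus rotenone. A defect may appear with only one of them.
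4. For swelling, retain the absolute absorbance at 520 nm and also calculate (initial − final)/initial after calcium. If starting values are low, use EGTA and cyclosporin A controls to examine permeability transition, and compare recovery, bearing in mind that purity also influences scattering.
5. Average technical replicates, then calculate d = clamped − draining for each rat and endpoint.
6. Report mean d with its 95% confidence interval, mean d ± t × s/√n. Here s is the standard deviation of the differences, n is the number of rats, and t is the critical value for n − 1 degrees of freedom. Plot the differences to check that they are roughly normal.

Read the result as the effect of one hour of outflow blockage in an isolated perfused kidney. A narrow interval around zero argues against a meaningful effect under those conditions, whereas a wide one leaves the question open.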